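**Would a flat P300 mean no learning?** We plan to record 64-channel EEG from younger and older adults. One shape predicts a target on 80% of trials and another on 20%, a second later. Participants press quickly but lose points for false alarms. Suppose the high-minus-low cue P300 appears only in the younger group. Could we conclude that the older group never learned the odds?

**Best answer:** You would be inferring that something is absent from a signal that may need a second ingredient. Such signals miss every case lacking that ingredient. Some working enzymes look dead in an isotope-exchange assay, probably because it also requires them to run backwards.

Your second ingredient is probably acting on the cue. Even in people who know the odds, the enlarged P300 can be confined to trials on which they prepare and respond fast. Older adults guarding their points could therefore look ignorant.

Labs disagree about this, so run two checks among participants who can report the odds. First, pair each person's high- and low-probability trials by response time, at tolerances of 5, 10 and 15 ms. Then compare their fastest and slowest thirds of high-probability trials. If matching erases the effect and the speed split recreates it, read your P300 as cue use, and let a forced-choice test decide who learned.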